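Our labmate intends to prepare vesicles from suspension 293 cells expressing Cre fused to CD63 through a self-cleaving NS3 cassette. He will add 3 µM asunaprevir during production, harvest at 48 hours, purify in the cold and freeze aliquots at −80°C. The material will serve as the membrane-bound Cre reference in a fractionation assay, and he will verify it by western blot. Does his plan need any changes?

This production scheme disappoints people who want Cre released from its anchor. Vesicles made under asunaprevir carry almost entirely intact fusion, and warming them afterwards frees no appreciable extra cargo. Those people should omit both the drug and the warming.

He, however, is making a membrane-bound reference, for which intact fusion is the desired product. The inhibitor keeps Cre attached to CD63 during production, and the fusion stays intact through purification. Leaving the drug out would give him a mixture of cleaved and tethered Cre, which would make a poorer reference. The DnaB mini-intein would take him further in the wrong direction by increasing cleavage.

Why cutting stalls in isolated vesicles is unknown, but he does not need the answer to use them. His planned blot is the right check, and it should show the fusion near 100 kDa with barely any cleaved Cre near 38 kDa. He should go ahead as planned, with asunaprevir in the culture.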